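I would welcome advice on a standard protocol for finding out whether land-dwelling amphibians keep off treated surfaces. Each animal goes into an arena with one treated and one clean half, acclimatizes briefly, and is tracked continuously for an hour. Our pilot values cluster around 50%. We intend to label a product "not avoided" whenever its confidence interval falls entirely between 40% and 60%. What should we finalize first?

Extend the observation to about 24 hours, using infrared during the dark phase. Animals may take hours to settle on a resting place, so a clearly avoided product could meet your rule in the first hour. An interval says nothing about time you did not observe.

Offset the workload by scoring every 15 to 60 minutes, which hardly changes average occupancy, although borderline effects may lose significance. Treat the pilot as inconclusive. No minimum duration is established, so require a plot of cumulative occupancy to level off before assigning any label.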